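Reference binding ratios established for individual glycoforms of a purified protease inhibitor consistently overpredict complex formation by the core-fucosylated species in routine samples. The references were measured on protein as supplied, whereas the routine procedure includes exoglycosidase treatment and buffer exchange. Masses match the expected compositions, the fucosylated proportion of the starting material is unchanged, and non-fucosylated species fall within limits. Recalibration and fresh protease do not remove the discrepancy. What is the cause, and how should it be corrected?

The most likely cause is that the exoglycosidase treatment changes the binding behavior being measured. The references describe intact glycans, whereas the routine samples carry trimmed ones. Core fucose can act indirectly, probably by repositioning the glycan's outer arms, so trimming can remove its advantage while leaving the fucose in place. For M1V alpha-1-antitrypsin with elastase, losing sialic acid is enough. This would explain the correct masses, the unchanged fucosylated proportion and the normal results for non-fucosylated species. It needs a direct test on your protein and variant, since some inhibitors, such as alpha-1-antichymotrypsin, keep a fucose effect after desialylation.

Split one reference lot into four portions: as supplied, buffer exchanged only, mock digested and exchanged, and fully processed. Measure each in triplicate in the same final buffer, with matched inhibitor concentration, incubation time and limiting protease.

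- If only the fully processed portion falls short, the enzyme treatment is responsible. Adding the enzymes one at a time will identify the residue that matters, and a heat-inactivated control will reveal effects of additives in the enzyme stock.
- If the mock digest or exchange also lowers the ratio, handling is selectively inactivating that species. Shorten the incubation, keep the pH near neutral, or use gentler desalting.
- If even the as-supplied portion falls short, recheck the reference assignments and integration, since overlapping peaks in untrimmed spectra can inflate a ratio.

The correction depends on what the result should represent. To describe the protein as supplied, omit trimming from the binding measurement and use a separate digested aliquot for assignments. If the spectra are then too crowded and the complex is covalent, react first, quench the remaining protease and trim afterward, confirming that the complex survives. Trimming merges glycoforms, so pool the reference values accordingly.

If trimming must come first, establish new reference ratios on material taken through the whole routine procedure, and report the results as applying to trimmed protein. Matching mono- and non-fucosylated forms can share one reference if their ratios agree within assay tolerance, allowing for uncertainty, over at least three independent experiments. Avoid a blanket correction factor, because the effect may vary with each sample's glycosylation. Include an identically processed control in each batch, and flag earlier results calculated against the untreated references.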